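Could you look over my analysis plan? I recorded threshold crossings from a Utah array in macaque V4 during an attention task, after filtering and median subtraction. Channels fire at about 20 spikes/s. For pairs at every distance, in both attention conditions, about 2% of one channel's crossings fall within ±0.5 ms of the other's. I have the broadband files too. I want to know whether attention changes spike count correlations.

You can use the crossings you already have. Array correlations become inflated when background voltage that survives median subtraction pushes several electrodes over threshold at once. That leaves a widespread excess of near-simultaneous events, and it calls for whitening the voltages across channels before detection. In your data, chance coincidence is 20 spikes/s times a 1 ms window, or 2%, which is just what you observe. There is no excess for whitening to remove.

Count crossings in a fixed window on each correct trial. Within each stimulus and attention condition, z-score each channel's counts, then calculate the Pearson correlation for every pair, separately for attended and unattended trials. Compare the same pairs between conditions. Get your uncertainty by resampling trials or sessions, since pairs that share an electrode are not independent.

Attention often raises firing rates, and rates affect measured correlations, so repeat the comparison at matched rates. Look for slow drift across blocks as well. Report the values as multiunit correlations, which can exceed those between single neurons.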